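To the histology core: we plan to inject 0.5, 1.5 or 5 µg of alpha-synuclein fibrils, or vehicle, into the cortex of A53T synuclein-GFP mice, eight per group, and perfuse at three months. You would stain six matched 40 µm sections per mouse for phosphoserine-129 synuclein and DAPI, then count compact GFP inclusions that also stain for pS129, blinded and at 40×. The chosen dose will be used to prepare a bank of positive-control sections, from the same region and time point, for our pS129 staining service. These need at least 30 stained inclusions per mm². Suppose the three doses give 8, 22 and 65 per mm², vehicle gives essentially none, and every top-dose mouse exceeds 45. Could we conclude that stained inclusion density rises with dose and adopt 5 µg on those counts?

The first thing I would ask is whether these counts could reflect the transgene alone, since A53T synuclein overexpression can give background pS129 staining and sometimes spontaneous aggregates. Your vehicle group has the same transgene, surgery and survival time and gives essentially none, so that explanation fails. It also argues against autofluorescence from the needle track, or ordinary GFP bleeding into the antibody channel, being scored as inclusions.

Could the antibody be detecting the injected material, which would naturally increase with dose? You require compact GFP as well, so each counted object contains the mouse's own fusion protein. That requirement might exclude some pS129-positive structures, but this would make your count conservative against a minimum of 30 per mm².

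Next I would consider the counting itself. Thick sections can have incomplete antibody penetration, and crowded inclusions can merge. However, thickness is the same across groups, the counts are blinded, and 65 per mm² is sparse at 40×. Either error would tend to reduce the top count. Tissue shrinkage at the highest dose could raise density somewhat, but it is not a credible source of a threefold increase over the middle dose. Toxicity or later loss of inclusions would matter if you were extrapolating to another age or region, but the bank will use the conditions you measured.

That leaves the possibility that a few animals drive the mean. The mouse is the experimental unit, and all eight at 5 µg exceed 45 per mm², which is one and a half times your requirement and about twice the middle dose mean. Both lower doses fall short of the requirement on average.

So yes, on those results I would conclude with high confidence that stained inclusion density rises with dose over the range tested. Adopt 5 µg and prepare the bank as planned.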